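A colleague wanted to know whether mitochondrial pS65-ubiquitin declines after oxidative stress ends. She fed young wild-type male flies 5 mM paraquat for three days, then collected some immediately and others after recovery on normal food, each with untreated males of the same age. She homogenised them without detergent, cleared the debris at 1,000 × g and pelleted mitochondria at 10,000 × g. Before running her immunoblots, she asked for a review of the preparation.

The point to examine is whether her pellets can be expected to contain the marked mitochondria. That expectation fails in untreated parkin-null flies. Their pS65-Ub builds up on chronically damaged, often greatly enlarged organelles, which probably sediment abnormally. Enrichment then hides much of the accumulation, and the flies have to be lysed whole in detergent.

Her animals, however, are wild types, and their signal was induced with paraquat. They have working Parkin and lack the mutant's chronic backlog. Mitochondrial fractions are known to work for this induced signal, and they suit a question about the mitochondrial pool. She should continue with the usual procedure.

1. Homogenise equal numbers of flies in cold, isotonic, detergent-free buffer containing protease and phosphatase inhibitors, using the same number of strokes for every group.
2. Remove cuticle, nuclei and unbroken tissue at 1,000 × g, and transfer the supernatant to a fresh tube.
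3. Collect the mitochondria at 10,000 × g, keeping everything cold. Her present samples have reached this stage.
4. Dissolve the pellets in lysis buffer with inhibitors, assay the protein and load equal amounts in LDS sample buffer.
5. Run the treated, recovered and untreated samples on one gel. Stain the membrane for total protein, then probe for pS65-Ub.
6. Quantify an unsaturated exposure, correct for loading and compare each collection with its untreated partner, repeating with independent batches of flies.

Her age-matched controls are worth keeping because the mark rises as flies get older. She should also include a paraquat-fed Pink1-null sample, or an aliquot digested with the deubiquitinase USP2, so that nonspecific bands can be left out of the measurement. A blank lane after recovery would mean that the mark is below the blot's detection limit, and traces could still remain.

The preparation is appropriate, and she can use the pellets she already has.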